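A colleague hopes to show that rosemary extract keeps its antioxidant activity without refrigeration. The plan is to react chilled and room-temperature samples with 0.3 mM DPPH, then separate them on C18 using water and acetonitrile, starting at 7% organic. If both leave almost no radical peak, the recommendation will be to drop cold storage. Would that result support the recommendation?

It would not, because even a spoiled extract might leave no peak. With pure DPPH on Zorbax Eclipse XDB-C18, water-rich, unbuffered gradients convert the radical to DPPH-H, sometimes completely at 1 mM. That risk needs checking for this column and extract.

Add two injections of fresh 0.3 mM DPPH alone, one under the gradient and one under isocratic 60% acetonitrile, with flow and volume matched. Omit acetic acid, which degrades the radical. Record radical at 517 nm and DPPH-H at 330 nm. If areas and ratios agree, the concentration can stay.

Should the gradient yield less radical and more DPPH-H, measure their ratio over 0.5–2.5 mM DPPH and find where it stops rising without detector saturation. Try a final concentration on that plateau first, for example 2.5 mM for an onset at 2 mM, and repeat both injections.

Then dilute the extracts equally until measurable radical remains, since exhausted reagent would also hide differences. Base the storage decision on inhibition relative to a DPPH-only control under the same gradient.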